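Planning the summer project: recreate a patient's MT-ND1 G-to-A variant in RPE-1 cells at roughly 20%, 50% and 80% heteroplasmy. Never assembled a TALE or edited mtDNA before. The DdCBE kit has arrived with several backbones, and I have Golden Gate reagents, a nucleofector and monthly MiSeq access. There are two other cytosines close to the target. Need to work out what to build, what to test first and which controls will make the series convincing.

I'd screen a small panel of pairs for clean editing, then derive all three levels by cloning from the best one.

1. Check the sequence context. You're editing the C opposite the patient's G, so read its 5' neighbour on that strand. TC suits standard DddA or DddA6, while AC or CC calls for DddA11. GC is difficult and may need a newer deaminase. Confirm the region in your own RPE-1 cells, and work out whether either bystander edit would be silent.
2. Build two left and two right TALEs of about 15 to 18 repeats, ideally with each site preceded by T, leaving spacers of 14 to 18 bp. Use the G1397 split in both orientations, giving eight pairs. Shift the window to exclude the bystanders where possible, and verify by whole-plasmid sequencing, since repeats misassemble.
3. Test delivery while you build, using GFP and then a published pair. Start with 200,000 cells and 0.5 to 1 µg per monomer. Check selection markers, because hTERT RPE-1 is often already puromycin resistant.
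4. Screen at days three and seven. Sanger sequencing will rank pairs between MiSeq runs, but choose the winner by the fraction of reads carrying only the intended edit. If bystanders persist, shift the TALEs or try the G1333 split. With G1333, orientation influences which strand is edited, so for a roughly central TC, put the C-terminal half on the TALE recognizing the strand opposite the target C. Your C is on the heavy strand, so that means G1333-C on the light-strand TALE and G1333-N on its partner. Run the reverse once to confirm at your site.
5. Clone from low-dose and high-dose pools, screening about 50 to 100 colonies for three independent clones per level. Supply 1 mM pyruvate and 50 µg/ml uridine to protect high mutants. If 80% is out of reach, re-edit a middling clone.
6. Include parental cells, catalytically dead editor clones and unedited sibling clones as controls, plus bystander-only clones if those edits prove unavoidable. Check whole mtDNA, copy number and loss of the editor before measuring respiration.

Allow roughly three weeks for building, two for screening and five for cloning, and book the MiSeq around those stages. Freeze early and remeasure heteroplasmy at each experiment, because it can drift.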